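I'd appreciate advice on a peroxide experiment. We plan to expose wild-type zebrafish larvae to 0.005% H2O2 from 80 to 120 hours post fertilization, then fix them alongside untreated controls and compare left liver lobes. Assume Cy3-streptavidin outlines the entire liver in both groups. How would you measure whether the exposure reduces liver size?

Use the streptavidin outline for both groups. A different label becomes necessary when liver tissue in one group stops staining, which can occur in UHRF1-EGFP transgenics by seven days of age. With the entire organ outlined in your exposed and control larvae, a smaller stained area means a smaller lobe.

Process the groups side by side, mount them in the same orientation, and hide the treatment names while tracing. Draw around each left lobe in the Cy3 channel, leaving out the gut, and compare those areas directly.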